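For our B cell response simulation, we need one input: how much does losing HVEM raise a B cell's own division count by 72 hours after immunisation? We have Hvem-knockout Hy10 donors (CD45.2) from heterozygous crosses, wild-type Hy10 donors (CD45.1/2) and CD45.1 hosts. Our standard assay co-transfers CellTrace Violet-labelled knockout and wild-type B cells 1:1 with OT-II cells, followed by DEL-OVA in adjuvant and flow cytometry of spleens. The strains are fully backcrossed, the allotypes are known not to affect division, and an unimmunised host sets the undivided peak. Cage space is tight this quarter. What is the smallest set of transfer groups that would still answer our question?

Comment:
The tempting minimum is our standard mix alone, since knockout and wild-type cells then share a spleen, an antigen dose and an adjuvant response. The usual reasons for adding a wild-type against wild-type mix are background and allotype effects, and we have already excluded both. We also have the undivided peak covered, and CellTrace Violet should resolve most divisions at 72 hours.

But we need to ask whether the wild-type cells are an unaffected reference. HVEM on a B cell engages BTLA on the helper T cell and restrains the help delivered. Both of our populations draw on the same OT-II cells, so if knockouts capture more of a limited supply, their neighbours may divide less. The gap within a mouse would then combine the knockout's gain with the wild type's loss. Alternatively, less inhibited T cells might help everyone more, narrowing the gap. Neither effect is certain this early, but one mix cannot distinguish them, and our simulation needs the cell's own gain.

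Would separate transfers of each genotype solve it? They would still take two groups, and a response made entirely of knockouts could change the helper pool further. We would also lose the common reference population. It is better to hold the competitor constant and change only the genotype of the test cells. Our heterozygous crosses already produce CD45.2 wild-type littermates, so this needs no new breeding.

We should therefore run two immunised groups, one receiving knockout CD45.2 Hy10 cells and the other receiving wild-type littermate CD45.2 Hy10 cells, each mixed 1:1 with the same CD45.1/2 preparation and given the same OT-II cells, alongside the usual unimmunised host. Our input is the difference in mean division number between the two CD45.2 populations, with mice as the replicates. The CD45.1/2 cells will show whether having knockout neighbours shifts the reference. We can be reasonably sure this is the smallest design that separates dividing more from making a competitor divide less.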